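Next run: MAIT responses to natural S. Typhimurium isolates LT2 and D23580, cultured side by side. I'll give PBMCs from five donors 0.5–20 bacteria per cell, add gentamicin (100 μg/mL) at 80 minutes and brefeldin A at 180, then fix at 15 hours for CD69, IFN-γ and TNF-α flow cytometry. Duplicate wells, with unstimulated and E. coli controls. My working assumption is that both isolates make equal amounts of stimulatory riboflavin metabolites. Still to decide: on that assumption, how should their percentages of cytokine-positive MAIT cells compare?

MAIT stimulation assays are commonly built around fixed or non-invasive E. coli. They rely on the bacterial dose staying controlled, the presenting cells surviving, and ligand reaching surface MR1 before secretion is blocked. Live Salmonella needs checking on each point.

Dose control depends on gentamicin. D23580 is multidrug resistant, but its characteristic resistances, including ampicillin, chloramphenicol and co-trimoxazole, do not confer gentamicin resistance, and 100 μg/mL is far above an ordinary inhibitory concentration. Both isolates should have the same 80 minutes for extracellular growth, allowing roughly two or three doublings at most. A modest growth difference is small against a fortyfold dose range, and plating the inocula will confirm comparable inputs.

Presenting-cell survival is less assured. Salmonella can kill monocytes, and LT2, with its weakened RpoS stress response, may survive differently inside them. To separate the curves substantially, one isolate would have to remove most presenting capacity within the first few hours. Both are invasive Typhimurium grown alike, however, and B cells can also present soluble ligand. A plateau or dip at the highest doses in both is more likely than a large gap throughout, and monocyte viability would help explain any divergence.

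Brefeldin A at three hours restricts further MR1 export, IL-12 and IL-18 secretion, and delivery of CD69 to the surface. MR1 loading can occur within that window, so responses should be reduced without being abolished. The timing also favours early, ligand-driven activation, limiting the influence of innate cytokine differences between isolates. CD69 is best stained after permeabilisation.

Given equal stimulatory metabolites, LT2 and D23580 should produce similar percentages of IFN-γ-positive and TNF-α-positive MAIT cells at matched doses within each donor, rising above unstimulated levels and then levelling off. A consistent, large deficit for one isolate at subsaturating doses, with comparable inocula and viability, would be reason to revisit the equal-metabolite assumption.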